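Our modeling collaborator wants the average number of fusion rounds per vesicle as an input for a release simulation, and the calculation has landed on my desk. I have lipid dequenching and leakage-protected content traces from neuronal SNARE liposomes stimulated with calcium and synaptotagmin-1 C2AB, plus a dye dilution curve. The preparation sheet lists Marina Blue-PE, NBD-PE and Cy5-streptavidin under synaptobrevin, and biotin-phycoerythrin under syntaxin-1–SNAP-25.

Only the synaptobrevin side ever carried the lipid dyes and Cy5-streptavidin. With C2AB, the opposite placement can give much smaller amplitudes in both channels, so my calculated rounds could reflect a labeling decision. The dilution curve cannot settle that.

I will prepare both placements, matched for size, lipid concentration, protein incorporation and probe spectra, and measure them together across independent preparations. If they agree, I can convert the calibrated signals. If they differ beyond preparation scatter, our collaborator gets both sets of traces and no single round count, not even an average.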